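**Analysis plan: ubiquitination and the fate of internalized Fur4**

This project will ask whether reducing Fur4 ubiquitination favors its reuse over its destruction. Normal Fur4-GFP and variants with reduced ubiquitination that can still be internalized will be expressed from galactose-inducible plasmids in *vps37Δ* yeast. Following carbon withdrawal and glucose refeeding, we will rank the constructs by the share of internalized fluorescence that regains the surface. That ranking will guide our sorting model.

Ranking requires conditions that permit return. Contrary to the usual expectation, 0.1 mg/ml cycloheximide prevents detectable recycling of normal Fur4-GFP in these cells, an effect that remains unexplained. A drug chase could thus make ubiquitination seem irrelevant.

We will instead end a 90-minute galactose induction with 20 minutes of glucose, starve for 60 minutes, and record surface fluorescence and uracil uptake through an hour of refeeding. The variants' sensitivity to cycloheximide would need its own treated-versus-untreated comparison. Only drug-free recovery will enter the ranking and the model.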